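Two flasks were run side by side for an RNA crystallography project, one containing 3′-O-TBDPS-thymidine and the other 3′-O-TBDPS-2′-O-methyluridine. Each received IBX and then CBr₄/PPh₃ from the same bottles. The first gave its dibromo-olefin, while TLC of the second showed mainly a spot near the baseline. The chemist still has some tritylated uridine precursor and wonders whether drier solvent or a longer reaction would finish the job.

A baseline spot like this appears when the nucleoside is diverted into a highly polar product instead of becoming the olefin. The remedy can be reasoned out from there.

The shared reagents worked on thymidine, which points to the substrate. A 2′-methoxy group favors the C3′-endo pucker, and this may bring the new aldehyde within reach of the uracil. Material consumed that way would be a dead end, so longer stirring or better drying would miss the cause. This mechanism is only a hypothesis, but it suggests a remedy that a small pilot can test: deactivate the base before the aldehyde exists.

Benzoylating N3 does that. Because benzoyl chloride also acylates alcohols, the chemist must return to the tritylated precursor. It receives 1.5 equivalents of benzoyl chloride and 1.8 equivalents of diisopropylethylamine in room-temperature pyridine for 3–4 hours. Workup and an hour with 3% trichloroacetic acid and 3 equivalents of triethylsilane in dichloromethane then release the 5′-hydroxyl. Once the purified alcohol shows no imide NH, the original oxidation and olefination should convert about half of it into isolated dibromo-olefin.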